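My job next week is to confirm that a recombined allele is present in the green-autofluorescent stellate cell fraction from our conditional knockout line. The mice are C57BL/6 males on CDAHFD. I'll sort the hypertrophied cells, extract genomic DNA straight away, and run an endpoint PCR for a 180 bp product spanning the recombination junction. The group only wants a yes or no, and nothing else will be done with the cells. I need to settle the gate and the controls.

Green stellate cells from this diet make me think about side scatter. The most granular events mostly come out opaque and without discrete droplets, which is a real problem for anyone who needs intact cells to culture or image. For that work I would compare bands under the microscope and favour the medium one.

But all I need is genomic DNA for a short PCR. Even if the opaque cells are dead or damaged, as they probably are, a freshly collected pool will supply ample template for 180 bp. A cell's appearance doesn't change its allele, and the pool will contain intact cells as well. I'm not measuring expression or the percentage of recombination. Narrowing the gate would just cost me DNA, so my ordinary procedure will do.

First, I'll dissociate the liver, run the density gradient and sort that same day.

Second, I'll exclude debris, gate singlets and draw a region around the entire bright green population, using 488 nm excitation and the 513/26 filter. I'll rerun a small portion to make sure I have collected the intended population.

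Third, I'll pellet the cells and extract the DNA promptly. The sorter's event count overstates the cells delivered, so I'll collect generously and measure the DNA concentration before setting up reactions.

Fourth, I'll run the junction PCR alongside known recombined DNA, DNA from a Cre-negative littermate and a water blank. I'll also amplify a short, unaffected locus from each sample, so that a failed extraction can't be mistaken for an absent allele.

Finally, I'll run the products on a gel. A band of the right size, with the controls behaving properly, means the allele is present in the sorted fraction, which is all I was asked. I'm going ahead with the whole green population.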